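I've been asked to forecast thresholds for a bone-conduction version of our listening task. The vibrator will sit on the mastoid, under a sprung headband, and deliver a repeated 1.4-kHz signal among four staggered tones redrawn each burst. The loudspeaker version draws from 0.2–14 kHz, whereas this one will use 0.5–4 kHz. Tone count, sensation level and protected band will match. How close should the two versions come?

Changing the device also changes the company that the target keeps. A sparse, shifting background that used to range widely will now stay close by. In a task limited by sorting one sound from others, energy is a poor guide to what that does. Nearby sounds are probably more confusable, so the target may stop standing out although nothing new overlaps it.

For me, the vibrator's three octaves supply that crowding. Density arithmetic gives a few decibels, and if I promised that, we might blame any larger loss on bone conduction itself.

With loudspeakers, this much narrowing can add about 20 dB, bringing masking up to what on-frequency tones produce and making listeners more alike. The estimate is rough even there, and I can only suspect that it holds for a vibrator. I'll offer it as a provisional forecast and check that we have the undistorted output to accommodate it.

To settle the matter, I'll interleave broadband loudspeaker, narrow loudspeaker and narrow vibrator runs in the same people, referring each threshold to quiet on that device. I'll also measure an energetic reference, with the four tones inside a third of an octave of the signal. If range is responsible, both narrow conditions should lie near that reference and well above the broadband one.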